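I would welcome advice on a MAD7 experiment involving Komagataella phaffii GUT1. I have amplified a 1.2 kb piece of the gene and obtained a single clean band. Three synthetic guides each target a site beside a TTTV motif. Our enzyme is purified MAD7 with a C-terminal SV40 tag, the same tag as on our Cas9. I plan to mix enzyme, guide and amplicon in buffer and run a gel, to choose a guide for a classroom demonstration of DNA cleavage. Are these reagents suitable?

Yes, go ahead with the enzyme you have. The SV40 nuclear localization signal becomes a concern when MAD7 is expressed in living K. phaffii to edit chromosomes. In that setting, the host's Set7 signal can work far better, and it should be screened together with the coding sequence. Your purified protein meets its DNA directly in a tube, so neither nuclear entry nor codon usage can limit the reaction.

First, calculate the expected fragments for each guide and check that your gel will resolve them. Incubate MAD7 with a slight molar excess of guide for about 15 minutes at room temperature in the recommended magnesium-containing buffer. Add the amplicon at roughly one tenth the molar amount of enzyme, and incubate at 37 °C, sampling at 10, 30 and 60 minutes. Include a DNA-only tube and one containing enzyme without guide.

Stop the reactions with EDTA and digest with proteinase K, so that bound protein does not distort the bands. Then run the gel and choose the guide that gives the clearest expected fragments within your class period.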